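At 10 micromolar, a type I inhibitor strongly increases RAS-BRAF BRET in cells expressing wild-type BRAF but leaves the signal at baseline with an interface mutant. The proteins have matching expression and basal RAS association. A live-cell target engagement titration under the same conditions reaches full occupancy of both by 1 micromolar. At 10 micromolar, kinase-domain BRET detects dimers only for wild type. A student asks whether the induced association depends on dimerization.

The induced signal can be approximated as S = N × f × r, where N is the amount of kinase, f is the fraction carrying drug, and r is the average response per occupied kinase. Dividing mutant by wild type at equal expression gives

S(mutant)/S(wild type) = [f(mutant)/f(wild type)] × [r(mutant)/r(wild type)].

The question concerns r. For simple binding, f = D/(D + K), with D the free drug concentration and K its apparent dissociation constant in cells. Trouble arises when an interface mutation raises K and the dose is not saturating. Then f falls, imitating a fall in r, and each compound's binding must be measured before a loss can be interpreted.

Here both proteins are fully occupied in cells at a tenth of the working dose. Both values of f are therefore 1, and the signal ratio equals the ratio of r. Further affinity measurements would not change this.

Subtract each vehicle baseline and compare the signals directly. The mutant carries drug, forms no detectable dimers and does not respond, which supports dimer dependence for this inhibitor.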